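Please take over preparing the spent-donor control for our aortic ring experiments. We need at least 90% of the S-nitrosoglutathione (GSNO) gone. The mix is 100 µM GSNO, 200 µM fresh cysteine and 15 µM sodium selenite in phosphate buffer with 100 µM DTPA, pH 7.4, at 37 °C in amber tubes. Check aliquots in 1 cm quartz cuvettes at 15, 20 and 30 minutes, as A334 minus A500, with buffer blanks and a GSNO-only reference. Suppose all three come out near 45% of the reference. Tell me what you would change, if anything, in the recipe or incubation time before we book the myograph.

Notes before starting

Three equal readings would mean that whatever I am measuring has stopped changing by 15 minutes, so a longer incubation has little to offer. The scale is small, though. With an extinction coefficient near 900 per molar per centimetre, the reference should read about 0.09, and 45% is only 0.04. My pass mark is about 0.009.

Could the reaction really have stalled? DTPA suppresses copper-catalysed breakdown, but selenium catalysis should not need free copper. Cysteine could run out through air oxidation, and transfer of the nitroso group would give S-nitrosocysteine, which absorbs in the same place and still relaxes vessels. I cannot exclude a true remainder, although twofold thiol with this much catalyst seems a reasonable recipe. Ordinary products cannot explain the reading, as even 100 µM nitrite adds only about 0.002 and the disulfides almost nothing.

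Then there is the selenium itself, which neither the buffer blank nor the reference contains. Thiols reduce selenite through selenotrisulfides to colloidal elemental selenium. That absorbs and scatters much more at 334 than at 500 nm, so the subtraction removes only part of it. At 15 µM, an effective coefficient of two to three thousand per selenium atom would supply most or all of my 0.04, which is physically plausible. I would never notice the faint tint in amber tubes. A fully spent mixture could thus give this plateau, and adding selenite might raise it while putting more selenium on the rings.

A blank without GSNO would be suggestive, but might form different amounts or sizes of particles. I will instead run one Saville assay on the 30-minute mixture, removing nitrite with acid sulfamate and reading with and without mercury against GSNO standards. That difference cancels the colloid and counts both nitrosothiols. I think background is more likely than a stall, without being certain, so I am keeping the recipe and timing unchanged and booking the myograph once that assay shows 10 µM or less.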